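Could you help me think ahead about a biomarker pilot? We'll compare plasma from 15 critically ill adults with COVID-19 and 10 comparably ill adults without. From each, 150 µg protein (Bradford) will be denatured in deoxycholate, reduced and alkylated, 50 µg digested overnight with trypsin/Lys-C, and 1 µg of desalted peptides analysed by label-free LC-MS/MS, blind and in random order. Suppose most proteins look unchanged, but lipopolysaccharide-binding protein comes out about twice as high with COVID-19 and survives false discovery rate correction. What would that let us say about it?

Label-free quantification grew up largely on cell lysates, where signal is spread across thousands of proteins and most stay constant. Plasma is dominated by a few proteins, and critical illness shifts them. Falling albumin, for example, makes everything else a larger share of your 1 µg and changes which peptides get sampled.

To create your result, that would have to produce a twofold bias between groups. Both are comparably ill, however, and a loading or normalisation shift would move many proteins together, whereas most of yours stay put. Patchy sampling could still affect one scarce protein, but lipopolysaccharide-binding protein (LBP) typically reaches tens of micrograms per millilitre in critical illness, within reach without depletion. An artefact is unlikely, provided the difference rests on several measured peptides with little imputation.

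You could say that LBP is about twice as abundant, relative to total plasma protein, in these COVID-19 patients as in comparably ill controls, making it a reasonable candidate biomarker. Because it is an acute-phase protein, that alone would not demonstrate endotoxaemia, bacterial coinfection or specificity for COVID-19. An immunoassay in an independent cohort would be the next step, giving absolute concentrations.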